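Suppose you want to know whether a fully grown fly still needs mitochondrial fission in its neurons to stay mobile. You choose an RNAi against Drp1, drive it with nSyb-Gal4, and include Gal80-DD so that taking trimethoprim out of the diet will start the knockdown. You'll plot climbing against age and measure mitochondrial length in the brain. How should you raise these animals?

Most of you would reach for the 25°C incubator and trust the drug. But at that temperature a good deal of Gal4 activity escapes repression. We know the consequence for Vps13D RNAi: the pupae eclose, the vials look fine, and the adults are already poor climbers. Test them a few days later and you'd think you had discovered very fast degeneration.

So give your larvae 1 mM trimethoprim and keep the animals at 18°C until they emerge. The driver is weaker in the cold, and repression becomes much more thorough, perhaps because Gal80-DD has less Gal4 to handle. We don't know how much harm the leak would do with Drp1, but with this driver you rear cool as a matter of course. Then induce with plain food at 25°C.

You also need two early comparisons with a control hairpin: climbing on day 1, and mitochondrial length before induction. Why both? Because a fly can climb perfectly well with mildly abnormal mitochondria. Whatever is wrong before induction, call developmental, and use what goes wrong afterward to answer your question about the adult.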